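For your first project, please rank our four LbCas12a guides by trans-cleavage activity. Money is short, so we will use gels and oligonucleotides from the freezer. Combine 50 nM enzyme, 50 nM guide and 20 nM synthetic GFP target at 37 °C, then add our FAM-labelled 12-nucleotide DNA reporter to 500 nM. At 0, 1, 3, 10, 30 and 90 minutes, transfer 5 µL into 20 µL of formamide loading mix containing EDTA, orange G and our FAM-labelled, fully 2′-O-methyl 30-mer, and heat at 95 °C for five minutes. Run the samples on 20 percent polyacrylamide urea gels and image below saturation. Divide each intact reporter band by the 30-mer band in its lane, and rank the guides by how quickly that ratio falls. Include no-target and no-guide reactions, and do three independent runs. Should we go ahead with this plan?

My ranking depends on the intact reporter disappearing only through cleavage while the 30-mer stays constant. An activated Cas12a attacking the standard would spoil that, but the 30-mer meets the enzyme only in formamide and EDTA, and its 2′-O-methyl backbone makes it a poor substrate anyway. The same mix, in fourfold excess and followed by heating, should stop reporter cleavage promptly and release any reporter bound to protein or nucleic acid.

Once the reporter is cut, its FAM stays on shorter fragments. Could I be counting those as intact? A 20 percent urea gel generally resolves small length differences in a 12-mer, so I think that is unlikely, and a fragment migrating oddly should betray itself as a band that grows over time. The 30-mer runs well above them, the guide and target are unlabelled, and orange G should contribute little in the FAM channel. Reporter might also stick to tubes or be eaten by a contaminating nuclease, but the no-target and no-guide reactions would show that loss. Any breakdown in the freezer will be visible at time zero.

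The standard corrects for gel loading and evaporation, though not for my 5 µL transfers. That error should be small and random across three runs. Each aliquot holds 2.5 pmol of reporter, which is ample for imaging. With at most 20 nM active complex, clearing the reporter takes at least 25 turnovers, so I will be measuring repeated trans cleavage, and sampling from one to 90 minutes should cover both fast and slow guides. Two similar guides may tie, which would still be a useful answer.

Yes, I would go ahead exactly as written and rank the guides by how quickly the ratio falls across the three runs.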